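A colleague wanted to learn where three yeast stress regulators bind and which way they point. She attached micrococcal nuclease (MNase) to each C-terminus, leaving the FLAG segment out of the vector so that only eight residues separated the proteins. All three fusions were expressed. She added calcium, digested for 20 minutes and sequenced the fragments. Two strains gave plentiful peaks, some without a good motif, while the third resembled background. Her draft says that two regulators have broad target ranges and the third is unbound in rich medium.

Neither conclusion is ready. The third regulator may be bound with its nuclease out of reach of DNA, and the long digestion may have added nonspecific peaks for the others. I recommend the following repeat.

1. Restore the long linker first. Eight vector residues, 3×FLAG and a few joining residues give about 33 mostly hydrophilic residues between factor and MNase. Trimming it can abolish cleavage and need not improve resolution.

2. Examine each regulator's domains and tag the end held nearest DNA. A long tail or intervening domain may permit cuts on both flanks, in which case the opposite terminus is worth trying.

3. Run each existing short fusion beside its long counterpart. Support for the default comes from few proteins, and removing FLAG changes composition as well as length, so poor reach remains a likely explanation only.

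4. Call sites and orientation from a digest of about 30 seconds. Restrict orientation analysis to motif matches at p < 0.001, since weaker ones can lack asymmetry.

5. Orient sites by motif strand and average fragment ends at each base in 100 bp windows. Scale counts by genome size divided by mapped fragments, and subtract free nuclear MNase scaled the same way.

6. Verify that known sites exceed random regions, expecting roughly tenfold to several tens of fold. Then compare flanks. A one-sided profile indicates orientation, but an even profile does not show that binding is unoriented.

7. Withhold the late, poor-motif peaks until an independent assay supports them. Put random sites through the identical motif search and alignment, then compare DNA shape and distance to strong sites. Random-like shape and clustering near strong sites would suggest stray cutting in nearby open chromatin. That mechanism is unproven and labs disagree about such peaks, but a free MNase control cannot exclude it.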